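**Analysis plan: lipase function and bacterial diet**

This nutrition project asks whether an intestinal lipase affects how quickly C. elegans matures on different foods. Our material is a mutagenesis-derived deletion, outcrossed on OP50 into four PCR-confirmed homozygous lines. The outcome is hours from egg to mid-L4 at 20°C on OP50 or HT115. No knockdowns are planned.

A strain's response to food reflects every mutation it carries, including those invisible on its maintenance diet. In RB2355, a secondary copper-importer mutation barely matters on OP50 but greatly delays growth on plain HT115. A strain-by-diet interaction alone therefore cannot implicate our lipase.

We will add an independent CRISPR null made in our wild type. All strains will start as bleached eggs on pure lawns of each food, with three replicates of over 50 animals and at least five days allowed. HT115 plates exposed to OP50 will be excluded, as 1% contamination can obscure a delay.

The primary contrast will be each outcrossed line minus the independent null on HT115, with confidence intervals calculated across replicates. Only lines matching that null will enter the diet analysis. Agreement among our four lines is insufficient, because all could share a linked mutation.

We will attribute a diet effect to the lipase if both alleles show it and a lipase transgene rescues it. With just one stock as precedent, we assume neither a background defect nor a role for copper.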